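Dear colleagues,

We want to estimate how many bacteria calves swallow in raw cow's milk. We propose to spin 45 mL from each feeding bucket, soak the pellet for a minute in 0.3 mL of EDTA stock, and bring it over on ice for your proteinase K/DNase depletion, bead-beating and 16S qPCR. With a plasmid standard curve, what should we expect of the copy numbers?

Thanks for the outline. It collects the cells together with their surrounding matrix, and only then tries to loosen them. Whatever stays compacted goes into the enzyme steps, and a purified standard cannot reveal the cost.

Your pellets will be clots of casein, which probably interferes with our proteinase K. Expect roughly a quarter to a third of the signal that the same milk could give, so you would understate the calves' intake.

Although your soak looks chemically sufficient, putting EDTA into the milk before spinning prevents the clot and lowers Ct by about 1.6–2 cycles. Please add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to every 45 mL sample, and only then centrifuge for 20 minutes at 13,000 × g and 4 °C.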